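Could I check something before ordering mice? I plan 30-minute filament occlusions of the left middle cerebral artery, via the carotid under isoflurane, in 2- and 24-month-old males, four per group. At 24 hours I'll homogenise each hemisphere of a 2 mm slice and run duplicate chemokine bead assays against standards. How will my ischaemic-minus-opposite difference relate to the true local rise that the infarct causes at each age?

A cell in the left striatum first experiences isoflurane and the systemic stress of neck surgery, then thirty minutes of energy failure, then reperfusion. Over the following hours neurons die, and surviving glia and endothelium begin making chemokines that recruit leukocytes. At 24 hours this response is still active, although some early chemokines will have passed their peak. A few minutes of cold dissection should change the accumulated protein little.

Its counterpart on the right receives the same anaesthetic and the same circulating signals from the wound. These may alter chemokine expression, but a shared effect cancels on subtraction, as does the higher baseline of an old brain. To mislead, surgery would have to produce a one-sided change comparable to that from an infarct. Carotid manipulation is one-sided, but without occlusion it should provoke far less than dying tissue does.

The right-hand cell also senses the stroke through crossing axons, swelling and systemic inflammation, so subtraction removes a little real signal. Strongly induced chemokines such as CCL2 typically rise many times more on the injured side. If the opposite side rose by roughly a tenth as much, the difference would be a tenth too low. Even double that loss in old mice would not create a large age effect, although weakly induced analytes are less secure.

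Finally, homogenisation mixes responding cells with spared neighbours. If roughly a third of the sample responds, the measured rise is about a third of that within the responding tissue.

The difference should therefore be a good, slightly conservative estimate of the infarct-driven rise at both ages, averaged over the sampled hemisphere slice. The design can stand, with slices taken at the same coronal level and results expressed per milligram of protein. Lesion area in an adjacent section will show whether an age difference simply reflects the amount of injured tissue.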